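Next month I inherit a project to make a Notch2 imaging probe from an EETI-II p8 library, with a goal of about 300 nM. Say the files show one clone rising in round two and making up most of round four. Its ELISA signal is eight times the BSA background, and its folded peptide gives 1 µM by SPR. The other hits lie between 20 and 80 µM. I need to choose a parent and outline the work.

Data like these come from repeated cycles of binding, washing and amplification, with sequencing to show which clones gain ground. ELISA then tests individual clones on phage, and SPR tests the peptides by themselves.

Choosing a parent gets awkward when the dominant clone fails both assays and everything confirmed is very weak. The usual screen can then throw away a clone that would have matured well. Here the dominant clone passes both, and at 1 µM it is the strongest binder I have, only about threefold short of the goal. The ordinary rule of taking the best confirmed hit keeps it. I'll choose it for its measured affinity and mature it in the normal way.

First, I'll put its sequence into a monovalent p3 format, which is better suited than multivalent display to separating clones by affinity.

Second, I'll softly randomize its selected loops while holding the cysteines fixed. Base mixtures of 70:10:10:10 in favor of the parent will change each residue about half the time.

Third, I'll pan against biotinylated Notch2 for several rounds, lowering the target concentration and washing more stringently as I go.

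Fourth, I'll pick clones from the later rounds, run phage ELISA against Notch2 and BSA, and sequence those with clear, specific signals.

Fifth, I'll have several distinct descendants synthesized and folded, and measure them by SPR alongside the parent, so that the affinities are directly comparable.

Last, I'll take the tightest peptide that reaches about 300 nM forward for labeling. If the best falls a little short, it becomes the parent for another cycle.

The weaker hits can stay in the freezer. My first job is to design the mutagenic oligos for the 1 µM clone.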